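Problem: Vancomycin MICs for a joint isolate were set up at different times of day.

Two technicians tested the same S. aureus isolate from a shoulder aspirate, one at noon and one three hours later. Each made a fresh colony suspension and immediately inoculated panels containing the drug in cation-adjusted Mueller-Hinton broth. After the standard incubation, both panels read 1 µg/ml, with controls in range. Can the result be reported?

Timing matters when S. aureus grows in synovial fluid before meeting the drug. With shaking, it forms microscopic aggregates in around six hours and visible clumps in around nine, and these may respond differently. Experience varies between labs, so anyone running that assay should confirm the sizes by imaging.

These panels, however, received freshly suspended cells in broth that already held vancomycin. There was no aggregation period for the three-hour gap to lengthen. Report 1 µg/ml as the standard broth MIC and apply the usual breakpoints. No repeat is needed.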